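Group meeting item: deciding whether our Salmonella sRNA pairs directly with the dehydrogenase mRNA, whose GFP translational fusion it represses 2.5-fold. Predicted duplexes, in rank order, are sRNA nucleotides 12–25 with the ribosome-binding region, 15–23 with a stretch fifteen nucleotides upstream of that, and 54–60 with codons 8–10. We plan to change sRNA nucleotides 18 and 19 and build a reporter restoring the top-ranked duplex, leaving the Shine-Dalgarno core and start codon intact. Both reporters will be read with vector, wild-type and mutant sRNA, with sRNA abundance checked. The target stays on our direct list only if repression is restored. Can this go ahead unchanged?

The logic is that changing the sRNA breaks repression and a compensating change in the mRNA restores it. A 2.5-fold effect should be measurable with replicates. Abundance checks cover an unstable mutant sRNA, and the vector controls cover altered basal translation, which sparing the Shine-Dalgarno core and start codon should limit anyway.

Now I compare the coordinates. Nucleotides 18 and 19 lie within both 12–25 and 15–23, so the sRNA mutation would damage both leading duplexes, while the reporter repairs only the first. The third duplex uses 54–60 and is untouched. If that one did the work, the mutant sRNA would still repress the wild-type reporter, which the design would reveal.

The second site is harder to dismiss. Prediction rank is weak evidence of which site operates in cells, and pairing fifteen nucleotides further upstream could still obstruct the ribosome or mask a translational enhancer. If that is the functional site, the mutant sRNA would lose repression and the planned reporter would fail to restore it. If both sites contribute, rescue could be partial and difficult to see within a 2.5-fold range. With normal sRNA abundance and healthy reporters, that could look just like indirect regulation through another target of the same seed. Repression of the altered reporter by wild-type sRNA wouldn't settle it, because both explanations predict that.

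A successful rescue would be convincing, but I see a real risk that a failure would remove a direct target, even though the top prediction may well be right. I would not go ahead unchanged. I would add one reporter compensated at the upstream site and one compensated at both, and read them with the same three plasmids. The target stays on the direct list if any of these shows allele-specific restoration.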